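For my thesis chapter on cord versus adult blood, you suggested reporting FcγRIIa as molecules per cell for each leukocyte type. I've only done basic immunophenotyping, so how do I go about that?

Use PE calibration beads, such as BD Quantibrite, to convert your usual staining into antibodies bound per cell. You'll need the CD32a-preferring clone IV.3, ideally as a 1:1 PE conjugate.

- Titrate the antibody to saturation, since the count depends on filling the available sites.
- Saturating IV.3 can also bind FcγRIIb, inflating B cell and basophil counts. Preincubate every measurement tube for 15 minutes with unlabelled aglycosylated anti-FcγRIIb (2B6, 10 µg/mL) and leave it in. The cross-reaction varies between labs, so compare with an unblocked tube: B cells should fall to near background and monocytes barely change.
- Stain 50 to 100 µL of fresh whole blood with IV.3-PE and your lineage markers for 30 minutes on ice, then lyse and wash. Include a tube without IV.3 for background.
- Run the beads each session at the same PE settings as the cells. Plot log fluorescence against log PE molecules per bead for the four peaks, and fit a line.
- Convert each population's median PE using that line, then subtract its converted background.

Cord blood contains nucleated red cells that resist lysis, so gate on CD45. Platelets carry FcγRIIa and stick to monocytes, so add CD41 to exclude those aggregates. Keep the anticoagulant, time to staining and antibody lot the same for both groups.

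If you can't get a 1:1 conjugate, Quantum Simply Cellular anti-mouse beads, stained with your own antibody, are a good alternative. Stick to one system, as they give different values. In the thesis, call the result "antibodies bound per cell", because one antibody can bind two receptors.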